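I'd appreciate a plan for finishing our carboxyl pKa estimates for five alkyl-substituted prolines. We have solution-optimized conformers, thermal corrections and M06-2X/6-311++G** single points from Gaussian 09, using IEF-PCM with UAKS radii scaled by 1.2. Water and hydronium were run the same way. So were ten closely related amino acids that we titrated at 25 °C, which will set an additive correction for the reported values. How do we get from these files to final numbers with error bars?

Stay with the IEF-PCM energies you have. Their tendency to overestimate pKa matters when absolute values are reported with no fitting to experiment. That is when D-PCM with explicit compensation for charge outside the cavity is worth using. Your ten titrated relatives supply an offset that removes the shared bias, and with an offset IEF-PCM can match or beat that alternative.

1. Confirm that you used the lowest solution conformer of each cation and zwitterion, including the ring puckers, and that none has an imaginary frequency.

2. Check that standards and unknowns share the same functional, basis, radii, scaling and surface. Cavity changes can move predictions by many units, so an offset only transfers between matching calculations.

3. Add the thermal corrections to the single-point energies. Calculate ΔG for the cation donating its carboxyl proton to water, giving the zwitterion and hydronium, with all species at 1 M and 298 K.

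4. Convert with raw pKa = ΔG/1.364 − 1.74, taking ΔG in kcal/mol.

5. For every standard, subtract the raw value from the measured carboxyl value, and average those differences. Use measurements on a consistent ionic-strength basis. Leave amino and side-chain values out, because different groups can have different errors.

6. Add that average to the raw value of each of the five prolines.

7. Refit the offset ten times, omitting one standard each time and predicting it. Report the root-mean-square error of those predictions as your typical uncertainty, noting that ten standards give only a rough estimate.

8. Plot the residuals against raw pKa and substituent size. An offset cannot repair scatter or a trend, so inspect the conformers and titration records of any outlier.

Describe the final values as calibrated predictions, list the standards, and avoid ranking prolines whose differences are small compared with the uncertainty.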